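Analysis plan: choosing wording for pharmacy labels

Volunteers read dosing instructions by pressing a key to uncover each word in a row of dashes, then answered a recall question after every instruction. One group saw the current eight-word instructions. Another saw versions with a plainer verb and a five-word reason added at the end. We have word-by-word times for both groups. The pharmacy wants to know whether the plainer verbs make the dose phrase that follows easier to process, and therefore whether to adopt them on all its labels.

We will base the recommendation on a new comparison, randomly assigning old and plain verbs within instructions of equal total length. Lengthening a sentence in this display can cut reading times on unchanged words by about a quarter, even when the addition comes later and recall is always tested. The appended reason could therefore make a useless verb change look excellent, and the existing groups cannot separate the two. Because evidence for that size is limited, we will test both verbs with and without the reason, comparing log dose-phrase times within each length.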